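Dear student,

Debris can go on giving a signal long after its source has broken down. When antibody and complement injure mouse nerve endings, their internal filaments can shatter yet still take up stain. Anyone measuring brightness scores the wreckage as healthy nerve, and has to inspect its shape to learn the truth. I thought of this on reading your plan.

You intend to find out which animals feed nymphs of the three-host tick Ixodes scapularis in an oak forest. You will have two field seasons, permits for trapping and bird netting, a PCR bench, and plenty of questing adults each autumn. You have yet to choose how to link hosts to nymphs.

Testing those adults is tempting, but scraps of an old meal can amplify just as broken filaments stain. Animals that feed larvae would then seem to feed more nymphs than they do. And a PCR result has no shape to give away its age.

In Ixodes ricinus, larval host DNA can survive two molts, so neither a lone host nor either of a pair can be called nymphal. Results differ among laboratories, and for your species this is my suspicion. Check by having larvae fed on one blood and nymphs on another, then testing the adults in triplicate at several ages for the first. Until then, leave the stage of adult detections unresolved, and use your permits to collect nymphs from the animals they are biting.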